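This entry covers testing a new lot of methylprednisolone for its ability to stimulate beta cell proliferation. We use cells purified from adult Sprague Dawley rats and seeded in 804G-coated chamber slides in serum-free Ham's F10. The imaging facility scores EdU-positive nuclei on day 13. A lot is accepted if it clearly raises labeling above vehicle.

1. Start 1 µM steroid and vehicle on day 1, and never after day 3, because responsiveness can disappear by day 6.
2. Renew medium and treatments every three days until imaging. Continuous exposure keeps recruiting cells for about two weeks, so there is no reason to postpone dosing.
3. Supply 10 µM EdU on days 10–13 to capture that continuing response.
4. Before rejecting a lot, look up the first dosing day. If it was late, record "inconclusive" and retest early on fresh cells, because even viable cultures may no longer respond.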